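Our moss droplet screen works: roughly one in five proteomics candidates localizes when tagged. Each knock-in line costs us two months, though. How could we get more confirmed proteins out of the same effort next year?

I'd put a fast transient localization screen ahead of the knock-ins and make stable lines only for candidates that pass. You currently spend about five lines per confirmed protein. If prescreening raised your success rate to three in five, the same number of lines would confirm three times as many, less the effort spent screening.

Moss protoplasts are the natural choice, since you probably already transform them with PEG. Express fluorescent fusions from a constitutive promoter, include a known droplet marker in a second colour, and image after two to three days. Clone in batches of 12 to 24, tagging each end separately. Pilot this with a few of your confirmed proteins and a few failures, so you know what it misses before relying on it.

A few other changes would help:

- Use your past results to rerank candidates. See whether abundance in the droplet fraction, enrichment over total and membrane fractions, replicate consistency or amphipathic helices separate the successes from the failures. If your preps are crude, abundance may be the better guide and real coat proteins can look unenriched, so put a few abundant proteins you rejected on ratios into the transient screen.
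- Revisit lines that gave no signal. Those proteins may be expressed only in spores or under stress, so image them under the conditions used for the proteomics.
- Try paralogues of confirmed proteins and homologues of known Arabidopsis droplet proteins, while reserving perhaps a third of your slots for unknowns.
- Make knock-ins in overlapping batches, since much of the two months is waiting. If correct integrants are the bottleneck, CRISPR-assisted targeting can reduce the number of colonies you screen.

If protoplasts have too few droplets, try oleate feeding or DGAT1 coexpression. Particle bombardment of protonemata is useful when you need intact moss cells. Nicotiana benthamiana infiltration offers easier throughput, although it can miss proteins that need a moss partner.

Score dim cells, because overexpression can cause both false rings and aggregates, and keep the knock-in as your final evidence. I'd also take the occasional very abundant or strongly enriched transient negative through to a stable line, so you don't systematically lose proteins with unusual targeting.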